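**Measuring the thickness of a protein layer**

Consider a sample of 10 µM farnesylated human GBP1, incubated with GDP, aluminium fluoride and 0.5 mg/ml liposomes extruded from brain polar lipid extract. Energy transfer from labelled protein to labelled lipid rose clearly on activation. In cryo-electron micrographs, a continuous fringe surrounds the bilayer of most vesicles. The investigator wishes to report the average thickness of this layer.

The identity of a GBP1 assembly is in doubt chiefly when the liposomes are Folch fraction I. There the protein tends to form free discs and stacks, and binding is restored by 25% cholesterol but not by extra PS or PI(4,5)P2. These liposomes are polar extract, which supports stable coats. Laboratories do not all see the same lipid preferences, so check binding for each batch. Here the rise in energy transfer has already supplied that check, and the fringe can be measured as a coat in the ordinary way.

Select well-separated vesicles with a sharply defined bilayer. At several evenly spaced positions around each, draw an intensity profile perpendicular to the membrane. Measure from the outer leaflet to the outer limit of the protein density, using the same edge criterion throughout, and convert to nanometres with the calibrated pixel size.

Average the readings within each vesicle, then report the mean and standard deviation across vesicles, together with the number measured. A thickness near 28 nm is expected for a GBP1 coat.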